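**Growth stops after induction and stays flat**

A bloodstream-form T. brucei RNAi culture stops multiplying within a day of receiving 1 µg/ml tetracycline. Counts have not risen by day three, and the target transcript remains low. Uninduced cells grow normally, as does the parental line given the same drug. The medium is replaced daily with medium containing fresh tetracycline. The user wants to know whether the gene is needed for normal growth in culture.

Routine induction uses a large excess of tetracycline, whose drawback is that carryover may delay recovery after washout. Reversibility tests therefore use the least doxycycline that fully arrests, sought around 300 pg/ml.

This culture receives fresh inducer daily, so sustained knockdown is intended and that drawback does not apply. Keep the present dose. Repeat the counts and transcript measurements in an independent clone with the same controls. If they agree, report that the gene is required for normal growth under these conditions.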